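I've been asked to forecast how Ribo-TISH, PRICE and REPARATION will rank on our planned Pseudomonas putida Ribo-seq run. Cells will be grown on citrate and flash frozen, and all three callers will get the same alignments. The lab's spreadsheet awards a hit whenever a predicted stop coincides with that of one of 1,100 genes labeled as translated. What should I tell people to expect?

Unequal input is the obvious way to spoil a ranking, but with shared alignments I can forget that. What is the least a caller could do and still score? It needs only one correct endpoint. A marking scheme that charges nothing for omissions will lift methods that omit a lot towards those that do the entire job.

Here the omission is the upstream part of the gene. Ribo-TISH mostly, and PRICE often, reports little ORFs within bacterial genes, and in frame these inherit the stop. REPARATION usually predicts something near full length. So I expect the spreadsheet to make the contest look closer than it is, and we might choose a fragment caller for convenience. Once length counts, I expect REPARATION to hold up and the other two to fall, Ribo-TISH perhaps by an order of magnitude.

I'll tell people that coinciding stops can't be read as recovered genes, and give the spreadsheet three new columns, for 1%, 70% and 90% reciprocal overlap. Each comes from `bedtools intersect -u -s -r` on coding coordinates with the corresponding `-f`, divided by 1,100. I'll rank on the 70% column. For any caller that slides badly across the three, I'll pull up genes passing only at 1% and see whether the calls really are nested fragments.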